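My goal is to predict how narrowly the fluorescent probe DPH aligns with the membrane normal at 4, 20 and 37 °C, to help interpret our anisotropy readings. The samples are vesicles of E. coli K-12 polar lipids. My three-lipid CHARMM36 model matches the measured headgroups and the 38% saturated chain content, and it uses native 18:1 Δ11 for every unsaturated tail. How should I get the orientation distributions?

The probe will inherit any excess tail order. Even with correct saturation, your bilayer may partly order at 4 °C because the minor chains are missing. Switch the unsaturated tails to oleoyl, 18:1 Δ9, whose mid-chain kink compensates. Hold saturation at 38%, retaining any lipid with two kinked tails that this requires. Experience with the swap is inconsistent, so first confirm that area, thickness and tail order track a full-composition model at all three temperatures. Then add DPH and histogram the angle between its long axis and the normal.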